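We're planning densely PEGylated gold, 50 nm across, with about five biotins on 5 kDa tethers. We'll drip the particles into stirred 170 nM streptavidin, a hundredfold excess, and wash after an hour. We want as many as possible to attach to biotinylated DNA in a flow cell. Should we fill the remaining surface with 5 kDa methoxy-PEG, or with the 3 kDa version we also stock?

**Best answer:** Most people would worry about streptavidin bridging the particles, but slow addition to stirred protein at that excess keeps aggregation rare.

I'd look instead at where your scarce binding sites sit relative to their surroundings. Nearby material can cover a site so well that it behaves almost as though absent. For example, a mutant bacterial protein can reach the cell surface and function, yet escape an antibody that recognises it unfolded, probably because its new fold hides the sites.

With 5 kDa filler, the likely cover is PEG itself. Chain lengths vary, so many neighbours will be longer than a given tether. You would overestimate loading and might blame the DNA for an almost bare flow cell.

Choose the 3 kDa filler. Equal lengths bring streptavidin association down to something like 10²–10³ M⁻¹s⁻¹, leaving most particles empty under your conditions. With the tether protruding, the same incubation should get close to saturation.

Verify this by function, since active and empty batches can have identical size distributions. Load a reference portion of the 3 kDa batch at 1.7 µM, wash both, and match particle concentrations. Measure initial capture rates on a biotin surface, subtract a blocked control, and stay well below the transport limit. Your working batch should be captured nearly as fast as the reference.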